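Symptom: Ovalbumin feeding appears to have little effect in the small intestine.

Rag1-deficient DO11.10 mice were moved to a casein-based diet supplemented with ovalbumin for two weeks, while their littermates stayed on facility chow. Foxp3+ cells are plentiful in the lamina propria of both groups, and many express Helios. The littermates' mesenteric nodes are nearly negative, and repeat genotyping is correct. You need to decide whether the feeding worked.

Likely cause: The controls have gut Tregs of their own. On chow, ovalbumin-naive mice of this strain can surpass wild-type Foxp3+ frequencies among CD4+ cells in the small and large intestinal lamina propria and the small intestinal epithelium. This happens despite essentially no thymic Tregs and very few in spleen or nodes, probably through cross-reactive food or microbial antigens. A casein diet reduces that background, so changing the base diet while adding ovalbumin can hide a real response.

Remedy: The first two steps matter most.

1. Establish an untreated value for every compartment you analyze. Lymph nodes cannot stand in for the gut wall.
2. Compare casein plus ovalbumin with the identical casein diet alone, ideally starting the base diet before weaning. Keep a chow group to show the diet effect, and expect some Tregs to remain on casein.
3. Calculate Tregs per tissue by multiplying the total CD4+ T cell count by the Foxp3+ fraction. Similar percentages can conceal very different numbers.
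4. Verify the transgenic receptor with the KJ1-26 antibody, and stain the thymus itself. Helios, Neuropilin-1 and Treg-specific demethylation can all match wild-type Tregs without indicating thymic origin. CD101 marks most background cells but also about a quarter of wild-type Tregs, so it is only suggestive.
5. If you need to show new conversion, transfer sorted naive Foxp3-negative cells into congenically marked recipients. Alternatively, remove existing Tregs using a Foxp3-driven diphtheria toxin receptor and confirm their loss before feeding.
6. Assess tolerance with an ovalbumin challenge, for example in the skin. Feeding can yield more numerous, more activated Tregs and protection that the background population does not provide.

Limits: Support comes from limited work on one receptor, and findings differ between facilities. Check your colony for receptor-positive gut Tregs that are missing from the thymus and reduced on purified diet.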